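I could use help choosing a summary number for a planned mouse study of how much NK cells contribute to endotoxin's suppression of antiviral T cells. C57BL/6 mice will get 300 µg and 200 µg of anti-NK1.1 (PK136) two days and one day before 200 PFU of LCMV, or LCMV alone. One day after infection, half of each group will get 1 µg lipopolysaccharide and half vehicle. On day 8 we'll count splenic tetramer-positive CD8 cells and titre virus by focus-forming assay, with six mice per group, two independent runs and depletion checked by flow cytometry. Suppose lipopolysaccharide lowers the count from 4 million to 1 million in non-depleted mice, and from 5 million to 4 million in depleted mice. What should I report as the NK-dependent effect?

Only the depleted mice receive antibody, so it is worth asking what else 500 µg of it does. Fc receptor engagement or clearance of coated cells could alter priming or viral load. A general shift cancels because each lipopolysaccharide group has its own vehicle comparison. To mislead you, the antibody would have to remove most of the response to lipopolysaccharide independently of depletion, which is unlikely for a modest IgG dose given days earlier. An isotype group would tighten this point.

Endotoxin in the antibody could act more specifically, by inducing tolerance to the later challenge. However, a preparation at 1 EU/mg delivers roughly 0.05 ng, about twenty thousand times less than your challenge and too little for appreciable tolerance. Just confirm that your lot is low-endotoxin grade.

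PK136 also removes NK1.1-positive NKT cells and ILC1s. Conventional NK cells are the likeliest mediators, given their ability to kill activated T cells, but the strict description is dependence on NK1.1-positive cells.

I would report the ratio of the two fold effects. Lipopolysaccharide leaves 25% of the response in intact mice and 80% in depleted mice, so depletion weakens suppression 3.2-fold, from 4-fold to 1.25-fold. Estimate this and its confidence interval from the depletion-by-lipopolysaccharide interaction on log counts, with run as a block, and show all four means alongside the titres. The direct comparison of 4 million with 1 million among treated mice would overstate it by including depletion's baseline benefit. Your numbers would support most of the suppression being NK-dependent.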